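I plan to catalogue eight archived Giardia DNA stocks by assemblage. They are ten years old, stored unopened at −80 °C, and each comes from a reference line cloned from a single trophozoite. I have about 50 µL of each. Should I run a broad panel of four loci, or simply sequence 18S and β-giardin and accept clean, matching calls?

**Best answer**

Most people would ask about degradation, but purified DNA left at −80 °C ordinarily amplifies well after a decade.

A subtler issue is confirming one PCR with another. When a sample contains several things and both tests favour the same one, they agree while concealing the rest. That is probably why 18S and β-giardin often both miss assemblage B in pet faeces, where matching host-adapted sequences cannot rule out a zoonotic co-infection.

For this to happen, there must be a second population in the tube. An animal can pick up several infections, but each of your lines descends from one cell, so there is no co-infecting strain to be outcompeted. A broader search for one would just use up stock.

Take your second option. Sequence the two loci with your normal controls, and enter the assemblage on which they agree.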